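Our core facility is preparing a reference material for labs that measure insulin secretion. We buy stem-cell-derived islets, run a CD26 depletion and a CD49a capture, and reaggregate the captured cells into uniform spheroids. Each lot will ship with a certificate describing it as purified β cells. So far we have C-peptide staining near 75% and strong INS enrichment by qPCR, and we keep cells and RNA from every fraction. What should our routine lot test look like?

Stain every lot for C-peptide together with somatostatin before you reaggregate it. Your capture step can bring δ cells along, conceivably enough to explain more than half of your unstained quarter. That matters to your users because somatostatin suppresses insulin release. High INS enrichment cannot exclude these cells, and adding SLC18A1 or NKX6.1 would not tell you what they are. The evidence is limited and varies by lab, so find out on your retained lots whether your supplier's cells behave this way.

Prepare a sparse slide with DAPI and tally about 500 cells, keeping separate totals for each single-positive class, double-positives and double-negatives. Divide each by the number of nuclei. On the certificate, list C-peptide-only cells as estimated β content and somatostatin-only cells as δ content. If many cells show neither marker, stain a second aliquot for glucagon and SLC18A1.

Use your stored RNA to compare INS, GCG and SST across the three fractions. Finding the most SST in the CD49a+ material would support carryover. If δ content is appreciable, change the label to "β-enriched spheroids containing δ cells."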